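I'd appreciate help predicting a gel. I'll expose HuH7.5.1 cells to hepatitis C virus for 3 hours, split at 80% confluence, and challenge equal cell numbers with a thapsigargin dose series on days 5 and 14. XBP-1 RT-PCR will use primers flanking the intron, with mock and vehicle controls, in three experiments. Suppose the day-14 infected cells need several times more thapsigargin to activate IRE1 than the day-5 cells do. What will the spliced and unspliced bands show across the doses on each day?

Active IRE1 removes 26 nucleotides from XBP-1 mRNA, so I expect flanking primers to give an upper unspliced band and a slightly smaller spliced band. Because both are amplified in one tube with the same primers, differences in RNA input largely cancel when I take the spliced fraction.

What else differs between the days? The day-14 cells have been passaged longer, and infection may have changed their growth or selected among them. Density could also alter the effective dose of a lipophilic drug like thapsigargin. But equal cell numbers largely handle that, and mocks carried alongside will reveal drift from culture age. These factors bear on why sensitivity changed, but given the stated shift in IRE1 activation, they wouldn't reverse the band pattern.

I also can't assume the same starting point. HCV itself stresses the ER, so day-5 infected cells may show some spliced product with vehicle alone, and that baseline may differ by day 14. It would have to be nearly saturating to hide the dose response, whereas partial splicing is more likely. I'd read each series against its own vehicle lane.

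One error that won't cancel exactly is heteroduplex formation. Spliced and unspliced strands can anneal into a slower third band, mostly where both are abundant, which will be at different doses on the two days. That can distort densitometry, but is unlikely to conceal a severalfold shift. I wouldn't count it as unspliced product.

On day 5, then, I expect the lower spliced band to strengthen at relatively low doses as the upper band fades. On day 14, those same doses should leave mostly unspliced product, with the crossover arriving at several times more thapsigargin. The clearest difference will be in the middle lanes. Both days should be mainly spliced at the top doses if the series goes high enough and maximal IRE1 activity is preserved.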